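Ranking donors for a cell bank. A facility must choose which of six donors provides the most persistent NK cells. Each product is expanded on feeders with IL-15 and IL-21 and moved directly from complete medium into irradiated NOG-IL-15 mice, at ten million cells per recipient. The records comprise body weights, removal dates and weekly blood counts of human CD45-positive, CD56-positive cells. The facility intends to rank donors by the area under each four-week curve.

The usual practice is to maintain cytokines until injection and rank whichever animals remain, but freshly stimulated cells from certain donors can cause enough weight loss within 48 hours to deplete their groups selectively. Generate the ranking with rested cells instead. Wash every culture and withhold all cytokines for the same two to four days before transfer, which need not cost engraftment. Condition this strain with 0.9 Gy four days ahead. Because published experience is mixed, first verify stable daily weights for each donor against mice given radiation alone.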